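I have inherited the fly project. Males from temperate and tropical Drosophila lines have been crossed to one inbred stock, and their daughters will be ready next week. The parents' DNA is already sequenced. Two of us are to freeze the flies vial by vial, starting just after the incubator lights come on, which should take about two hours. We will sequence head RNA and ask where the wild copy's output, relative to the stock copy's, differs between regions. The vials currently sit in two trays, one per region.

Most people would freeze one tray, then the other, and trust the stock allele as an internal control. But it controls only for things that scale both alleles alike. If one allele rises faster after lights-on, the ratio changes while I work, and the second tray looks genetically different. Hurrying or shuffling libraries would not fix that.

In field plants, a session this long can shift more ratios than population does. I don't know the size in incubator flies, and it may be smaller, so I will measure it.

First, I will rearrange the vials into temperate and tropical pairs within randomised shelf blocks. Each of us will freeze complete pairs, writing down order, time, collector and position.

Second, I will find SNPs in the parental DNA, phase them against the stock, and drop reads that fail remapping with their alleles swapped. Each SNP must show both alleles in that sample, reach ten reads and have an absolute log2 ratio below two. That costs me the truly extreme genes. Each assignable read counts once per gene.

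Third, I will plot region against order. If the regions somehow end up without overlap, I must call the result confounded and collect again, however flat the trends within them look.

Fourth, my precision-weighted model will be log2(wild count/stock count) = region + block + collector + cubic order within collector, plus any design covariates. With few vials, I will reduce the curve.

Fifth, I will report gene totals for both order and region, and compare regional effects before and after adjustment. Straight-line drift biases the unadjusted effect by its slope times the difference in mean freezing time.

Finally, I will check the counting by looking for log ratios roughly symmetric around zero, variation beyond counting noise, and closest agreement among siblings sharing haplotypes. None of that rules out confounding. Whatever survives supports cis divergence in heads under these conditions, and climate adaptation remains a separate question.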